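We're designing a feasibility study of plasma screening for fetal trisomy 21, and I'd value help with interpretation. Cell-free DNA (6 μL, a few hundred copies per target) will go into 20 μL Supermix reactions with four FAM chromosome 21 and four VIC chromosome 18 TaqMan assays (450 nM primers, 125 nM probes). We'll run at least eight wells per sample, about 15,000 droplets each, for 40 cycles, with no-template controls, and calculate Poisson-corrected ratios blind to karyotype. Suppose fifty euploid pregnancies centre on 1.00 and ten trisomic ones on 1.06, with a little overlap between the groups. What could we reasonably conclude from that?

I expect a trisomic ratio of one plus half the fetal fraction, so 1.06 implies about 12% fetal DNA, which is typical.

Could eight assays interfere enough to produce that? Taking roughly 300 copies per target, I get 1,200 per chromosome per well, under 0.1 per droplet. Most positive droplets therefore amplify one target, and endpoint counting tolerates unequal efficiencies. Primer interactions might blur the clusters, but they should affect both groups alike, and euploid samples centred on 1.00 argue against meaningful distortion.

I then wonder whether the overlap signals a fault. Eight wells give roughly 6,000–10,000 counted molecules per chromosome, so the ratio has a sampling error of about 1.4–1.8%. A 6% shift is three to four standard deviations, whereas a pregnancy with 4% fetal DNA shifts only 2%. A little overlap is just what I would predict.

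I would conclude that the assay detects the expected chromosome 21 excess and that feasibility is supported. It doesn't yet classify every pregnancy reliably, and ten affected cases cannot establish screening performance. Next I would measure fetal fraction, count more molecules in borderline samples, and test a preset cutoff with an inconclusive zone in a larger cohort.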